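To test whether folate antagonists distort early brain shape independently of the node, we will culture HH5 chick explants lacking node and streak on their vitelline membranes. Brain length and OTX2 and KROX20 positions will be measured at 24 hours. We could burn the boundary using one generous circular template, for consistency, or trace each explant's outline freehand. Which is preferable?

The template standardises the boundary but leaves a divided tissue with space to expand. Under those conditions, growth itself rearranges the pieces, and shape comes to reflect the mounting as well as the treatment.

With the midline gone, the two sides of the plate run into each other and are forced back through the opening, often putting OTX2 posterior to KROX20. Even untreated brains could be inside out, masking a drug effect or being mistaken for one.

Trace the outlines, but first clear the fluid and yolk and bring the cut edges together with an eyelash knife. Then make a complete, close barrier of small burns at about 250°C, at a distance piloted to avoid scorching. Closure and tight confinement together let the midline heal in its normal orientation. Neither is established as sufficient alone, so specify both for every group.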